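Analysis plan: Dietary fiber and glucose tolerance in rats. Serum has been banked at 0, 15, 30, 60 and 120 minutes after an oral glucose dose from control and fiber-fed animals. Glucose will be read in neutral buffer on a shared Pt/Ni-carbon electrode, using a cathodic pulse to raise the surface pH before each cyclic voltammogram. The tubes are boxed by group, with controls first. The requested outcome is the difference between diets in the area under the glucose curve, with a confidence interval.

Reading straight through the boxes could credit fiber with a benefit it does not have. The electrode loses response over successive scans, so the group measured last would receive falsely small areas. We will prevent this at the bench.

1. Every measurement will end with a mildly negative hold. In unstirred solution, we will apply −0.9 V versus Ag/AgCl for 20 s, immediately sweep from 0 to +0.8 V and back at 50 mV/s, hold −0.2 V for 60 s, and only then exchange the liquid. The hold probably frees gluconate from oxidized nickel, the metal that reacts with glucose. Platinum chiefly provides hydroxide, so its customary oxidative cleaning is the wrong guide, and even 0 to +0.2 V aggravates the loss. The −0.9 V pulse alone does not preserve the response.

2. Because support for the exact setting is slim, we will first repeat the highest standard on separate electrodes, without a hold and with holds bracketing −0.2 V. The least drifting setting will be fixed for all samples. Both raw peak currents will be inspected, since their ratio can mask a deteriorating surface.

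3. Five cycles in fresh buffer will precede calibration, to lower the background, define the nickel peaks and reduce urate and ascorbate interference.

4. Standards will be fitted using R = |anodic current near +0.7 V / cathodic current near +0.5 V|, which stays linear to higher concentrations than the anodic current but detects traces less well. We will establish its range and detection limit on our electrode.

5. Sera will be diluted fivefold in buffer, or further if out of range, and read in random order. Interspersed blanks must return to baseline and spikes must be recovered, or the block will be repeated.

6. Dilution-corrected concentrations will give each rat's area by the trapezoidal rule. We will report the difference in group means with a Welch 95% confidence interval.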